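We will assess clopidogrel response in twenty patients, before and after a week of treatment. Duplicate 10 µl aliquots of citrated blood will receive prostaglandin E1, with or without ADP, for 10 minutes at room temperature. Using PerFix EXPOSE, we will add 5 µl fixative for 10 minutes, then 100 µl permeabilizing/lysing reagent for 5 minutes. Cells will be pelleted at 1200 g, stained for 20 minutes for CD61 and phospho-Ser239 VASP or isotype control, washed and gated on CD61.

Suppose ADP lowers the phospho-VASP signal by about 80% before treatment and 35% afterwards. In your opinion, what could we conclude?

Let's follow the phosphate. Prostaglandin E1 raises platelet cyclic AMP, driving VASP phosphorylation, and ADP opposes that through P2Y12. Clopidogrel blocks this receptor, so ADP should remove less signal after treatment.

Next we fix and lyse. Could the lysing reagent destroy CD61, release VASP or let phosphatases erase the difference? Fixation comes first, holding proteins in place and arresting enzymes, and the kit is intended for phospho-epitopes in whole blood. Serious CD61 loss would leave us without a clear gate, and erased phosphorylation could not give an 80% baseline response. To mimic treatment, damage would have to differ greatly between identically processed visits, which is unlikely.

Then we spin, stain and wash. Some platelets stay in the supernatant, and ADP might move a few into aggregates. But 1200 g is reasonable for recovering them, prostaglandin E1 limits aggregation in unstirred blood, and we measure fluorescence per platelet. Losses would have to be large and strongly selective to shift the response by 45 points.

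We can conclude that clopidogrel substantially inhibited platelet P2Y12 signalling. With isotype background subtracted, our percentages are the platelet reactivity index, which falls from about 80% to 35%, a relative reduction of roughly 56%. That is below the customary 50% threshold for high on-treatment reactivity, although the threshold comes from a different, standardised kit. We should report each patient's pair of values, since a good average can include poor responders.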